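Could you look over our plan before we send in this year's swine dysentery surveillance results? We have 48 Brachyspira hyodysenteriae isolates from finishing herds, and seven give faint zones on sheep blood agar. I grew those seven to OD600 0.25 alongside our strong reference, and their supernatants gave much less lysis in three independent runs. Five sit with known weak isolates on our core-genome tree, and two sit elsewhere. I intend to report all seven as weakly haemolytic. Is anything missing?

You need a denser harvest. Some strains look weak on agar and at 0.25 but equal the strong reference at about 0.55, and repeating the early harvest cannot reveal that. For now, all seven are unresolved.

Start with the two outside the weak lineage, alongside one member of it, then test the rest. Harvest independent cultures at OD600 0.25 and 0.55, within about 0.05, with a matched strong reference and known weak control each time. Test the supernatants on washed sheep erythrocytes, including sterile broth and detergent controls. From the absorbances, percentage lysis is 100 × (sample − broth)/(detergent − broth). Dilute if lysis saturates.

Compare each isolate with the reference separately at each density, correcting for multiple comparisons and judging gaps against the spread of your controls. Report as weak only those clearly lower at both. Any that catch up are strong in capacity and should be flagged as density dependent. Tree position alone never changes a label. Since 0.55 is only a working value, sample later if activity is still climbing.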